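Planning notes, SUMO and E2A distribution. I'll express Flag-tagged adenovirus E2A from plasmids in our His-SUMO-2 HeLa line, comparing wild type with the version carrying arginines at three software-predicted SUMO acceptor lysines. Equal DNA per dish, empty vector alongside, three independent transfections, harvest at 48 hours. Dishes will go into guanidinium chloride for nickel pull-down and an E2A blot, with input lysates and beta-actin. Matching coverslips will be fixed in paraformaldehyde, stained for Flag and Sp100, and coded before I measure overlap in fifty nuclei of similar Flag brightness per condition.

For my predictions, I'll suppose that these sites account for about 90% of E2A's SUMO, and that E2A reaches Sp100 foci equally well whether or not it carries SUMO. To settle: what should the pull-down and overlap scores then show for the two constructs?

What differs between my constructs besides SUMO attachment? Equal DNA doesn't guarantee equal protein, and actin only checks loading, so an unstable mutant could look under-modified. It would need to be about tenfold scarcer to mimic the predicted loss, though. That is unlikely for three conservative substitutions, and my E2A inputs would reveal it.

Background binding to nickel wouldn't cancel in a ratio either, since it would pull the two signals closer together. But guanidinium removes noncovalent partners, and any unmodified E2A sticking to the resin will run below the conjugates, so I can quantify just the shifted bands.

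For imaging, abundant nuclear E2A could overlap Sp100 by chance. Matching Flag brightness in the same cell line should make that contribution similar, unless the constructs remodel the foci very differently, which I have no particular reason to expect.

On my assumptions, wild type should give slower-migrating SUMO-2 conjugates, and the mutant roughly a tenth of that signal relative to input E2A, with no specific signal from empty vector. Sp100 overlap scores should be about equal for the two constructs. Together, those results would show that these lysines, and most of E2A's SUMO, are dispensable for reaching Sp100 foci in these cells.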